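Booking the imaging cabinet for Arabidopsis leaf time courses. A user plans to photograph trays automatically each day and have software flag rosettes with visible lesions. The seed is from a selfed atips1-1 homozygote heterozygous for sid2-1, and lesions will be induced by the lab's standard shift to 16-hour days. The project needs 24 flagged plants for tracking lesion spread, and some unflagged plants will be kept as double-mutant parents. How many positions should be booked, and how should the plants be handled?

The images record a family in which one quarter of the plants have no sid2-1 allele, half have one and a quarter have two. Although sid2-1 is normally recessive, one copy prevents visible lesions in atips1-1. The camera will therefore see about three clean rosettes per lesioned one. A booking based on recessive suppression would deliver about a third of the expected lesioned plants.

1. Book 140 positions for the family. For about 97.5% confidence of getting k lesioned plants, N must satisfy Np − 2√(Np(1−p)) ≥ k. With p = 0.25, 140 plants give an expected 35 and a lower bound just above 24.

2. Sow extra seed according to the lot's germination rate, because the calculation counts growing plants.

3. Add positions for atips1-1 single mutants of the same age, under the same light and day length. They show whether induction has worked.

4. Raise seedlings for two weeks on half-strength MS medium in 12-hour days, then for at least a week on soil in 8-hour days. Avoid long waits for the cabinet, since plants induced when older form fewer lesions.

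5. Switch to 16-hour days, keeping both soil stages at 21°C and 45 µE/m²/s. Lesions typically appear four days later. The ratio is not established for stronger induction, so anyone wanting brighter light should first induce and genotype a small family under it.

6. Inspect the control images before accepting the flags. If the controls are clean, correct the induction, because a clean rosette then tells you nothing about suppression.

7. Export unflagged plants as "clean, genotype unknown". Two thirds are heterozygous and will produce some lesioned offspring.

8. Genotype prospective parents by PCR, and keep only the sid2-1 homozygotes as double mutants.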